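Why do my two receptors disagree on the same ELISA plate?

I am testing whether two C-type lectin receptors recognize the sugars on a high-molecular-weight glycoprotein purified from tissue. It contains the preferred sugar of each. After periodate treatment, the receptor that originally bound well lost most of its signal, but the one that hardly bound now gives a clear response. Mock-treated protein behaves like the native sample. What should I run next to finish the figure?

Most people would remake the control with more periodate, or blame stickiness and add blocker. Both responses assume that properly oxidized protein has no ligands left. In fact, periodate attacks vicinal diols, so residues such as 3-substituted galactose or GalNAc persist. One receptor can lose its terminal ligands while another gains access to resistant inner ones. Your pattern fits that idea, although it does not prove it.

Keep the increase in your figure and test it. On the oxidized protein itself, check whether EDTA and the receptor's competing sugar suppress binding. Reduce residual aldehydes and measure again. Then try that receptor on an oxidized glycoprotein it normally ignores. The falling signal from your other receptor already argues against indiscriminate capture, provided both have the same tag.

Next, run a periodate titration, since exposure and destruction may dominate at different doses, and profile the surviving sugars with labeled lectins. Add a PNGase F comparison, remembering that O-glycans and core α1-3-fucosylated N-glycans resist it. Present each receptor separately, and call both treatments partial modifications.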